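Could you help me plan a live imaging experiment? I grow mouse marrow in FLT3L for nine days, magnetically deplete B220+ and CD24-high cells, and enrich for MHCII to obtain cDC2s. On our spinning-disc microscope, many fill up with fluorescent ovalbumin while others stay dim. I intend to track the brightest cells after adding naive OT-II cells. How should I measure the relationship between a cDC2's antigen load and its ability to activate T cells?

Establish each cell's identity before choosing which to film. Your magnetic enrichment retains CD115+ CX3CR1+ DC-lineage precursors, which are also MHCII-high and can account for half of apparent cDC2s. They capture much more protein yet prime poorly, so following the brightest cells would favour precursors and could suggest that antigen load hinders activation.

1. Pulse with 100 µg/mL labelled ovalbumin for 30 minutes, then wash.
2. Stain cold, since CD115 is labile. On a sorter, gate live CD11c+ B220− MHCII-high CD24-low CD172α+ singlets.
3. Collect CD115− CX3CR1− cDC2s and double-positive precursors, setting boundaries with fluorescence-minus-one controls. This separation matters most.
4. Divide the cDC2s into CD83− immature and CD83+ mature cells.
5. Image each fraction in its own chamber at matched cell numbers, relating brightness to T cell contacts within each.
6. In parallel, titrate each against 25,000 naive OT-II cells for three to five days. Record survival, because precursor death may contribute to weak priming.

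Expect fairly dim cDC2s that prime well. Measure your own precursor fraction, since the estimate rests on one laboratory's cultures.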